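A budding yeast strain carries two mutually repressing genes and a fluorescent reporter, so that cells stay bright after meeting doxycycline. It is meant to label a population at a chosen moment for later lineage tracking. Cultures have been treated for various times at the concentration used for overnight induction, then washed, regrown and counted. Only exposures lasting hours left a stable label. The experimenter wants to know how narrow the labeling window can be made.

Consider how a cell becomes labeled. Inducer at concentration c weakens one repressor, allowing the opposing repressor, x, to be made at rate p(c). With loss rate constant k, a simple model is

dx/dt = p(c) − kx.

Starting from zero, x(t) = [p(c)/k][1 − exp(−kt)]. Suppose the cell remembers if x exceeds a threshold X at washout. Writing R = p(c)/(kX), the required exposure is

t = −ln(1 − 1/R)/k, for R > 1.

Any R above one works eventually, so success overnight says little about speed. At R = 1.05, t is about 3/k, whereas at R = 3 it is about 0.4/k. The same circuit can thus switch about seven times faster. A time course at one concentration samples only one R and cannot establish an intrinsic minimum. Once p(c) saturates, extra inducer gains nothing.

This mechanism is plausible but not established, and the gain in yeast must be measured:

1. Cross 1, 2.5, 5 and 10 times the usual concentration with 15, 30 and 60 minutes, plus an exposure known to work. Include the top doses, since a small increase may show nothing, and check growth at each.
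2. Wash twice and grow without doxycycline for several doublings. Treat a strain lacking the feedback repressor identically. It must go dark, or leftover drug or reporter may be imitating memory.
3. Count individual cells above a threshold set from untreated yeast, since pulsed cells may be dimmer than continuously induced ones.
4. For each concentration, find the shortest exposure that labels the fraction you need. Extend the doses until they stop helping or harm growth, then sample more finely near the boundary. The fraction may level off well below 100%.
5. Confirm that the label lasts under your lineage-tracking conditions.

Report duration, concentration, labeled fraction and time since washout together, using a dose the tracking experiment can deliver.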